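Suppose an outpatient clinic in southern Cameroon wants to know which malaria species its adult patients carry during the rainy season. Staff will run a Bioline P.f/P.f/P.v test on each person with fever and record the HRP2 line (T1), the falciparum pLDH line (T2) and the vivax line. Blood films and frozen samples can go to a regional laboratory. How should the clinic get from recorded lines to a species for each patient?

Confirm every T2-only result by expert microscopy or four-species PCR before naming its species. The reason follows from how those results arise.

Falciparum usually produces T1 but sometimes gives T2 alone. Some malariae and ovale infections give T2 alone on this product too, while vivax typically contributes nothing to that line. Setting mixed infections aside, the expected number of T2-only results is approximately

N = Ff + Mm + Oo,

where F, M and O count falciparum, malariae and ovale infections, and f, m and o are the fractions of each giving that pattern. The share that is truly falciparum is Ff/N.

Reading the label literally sets this share to one, which requires Mm + Oo to be zero. Yet when f is small, even uncommon species can supply much of N. Keeping only dark lines does not remove them, since malariae can react strongly. Hence the species must come from another measurement.

Because Ff may be above zero, patients need prompt treatment covering falciparum. Decisions about hrp2/3 deletion testing or ovale relapse prevention follow identification. Holding cases as "malaria positive, species unresolved" is a reasonable interim rule, though its benefit is untested. Without follow-up it discards Ff, a substantial loss where deletions are frequent.

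Next, m and o cannot be borrowed from elsewhere, because laboratories' findings disagree. Tabulate your lots' patterns for about ten PCR-confirmed single-species malariae or ovale infections. Select them independently of rapid test results to avoid bias, and require correct readings from falciparum and uninfected controls.

Any lone T2 among the ten means that individual confirmation must continue. With none among n samples, the approximate 95% upper limit is 3/n, or 30% for ten. Relaxing the rule therefore also requires PCR showing falciparum in a series of the clinic's T2-only patients.

The clinic should begin the season by referring every such sample to the regional laboratory.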